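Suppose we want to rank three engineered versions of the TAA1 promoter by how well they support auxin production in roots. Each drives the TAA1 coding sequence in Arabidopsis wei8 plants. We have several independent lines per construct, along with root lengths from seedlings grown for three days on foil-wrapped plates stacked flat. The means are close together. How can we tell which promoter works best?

The natural move is to measure more seedlings. Consider, though, what generates the differences. As a rough model, write

observed defect = S × D + noise,

where D is the shortfall in auxin synthesis and S is how strongly the growth conditions expose it. Two constructs then differ, on average, by S × (D₁ − D₂). Replication reduces uncertainty, but achieves little when S is near zero.

Untransformed wei8 represents no rescue, so its gap from wild type gauges S. On flat, dark plates, that length gap is tiny. Following darkness with light makes it measurable. Standing the plates upright as well brings strong gravitropic failure and meristem degeneration. This ordering is empirical and rests on limited evidence, so verify it with both controls on each plate.

It follows that we should grow all lines vertically, for three days in darkness and four in constant light. Calculate vertical growth index as downward base-to-tip distance divided by root length, and record the fraction of degenerated meristems. Provided the controls separate, rank promoters by how nearly they restore wild-type values.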